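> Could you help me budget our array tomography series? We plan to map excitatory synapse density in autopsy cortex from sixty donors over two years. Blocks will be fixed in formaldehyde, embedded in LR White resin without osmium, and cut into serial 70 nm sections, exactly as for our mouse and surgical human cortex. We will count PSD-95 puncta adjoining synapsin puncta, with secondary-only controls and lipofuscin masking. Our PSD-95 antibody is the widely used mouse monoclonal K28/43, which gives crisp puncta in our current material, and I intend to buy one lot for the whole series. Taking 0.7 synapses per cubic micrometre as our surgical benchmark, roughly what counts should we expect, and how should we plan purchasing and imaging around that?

At 0.7 synapses per cubic micrometre, a field 50 micrometres square followed through thirty sections contains 5,250 cubic micrometres and about 3,700 synapses. Counting error is below 2 percent, so variation among sites and donors will dominate. Three such stacks per donor would give about 11,000 synapses, or 660,000 overall, provided autopsy tissue labels like surgical tissue.

Species and resin are unlikely to break that assumption, since the antibody already works in identically embedded human cortex. Lipofuscin and secondary background are covered, and a single lot removes batch variation. The untested difference is the time before fixation, which is minutes for surgical tissue and commonly many hours at autopsy, perhaps a hundredfold longer.

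Postsynaptic densities are known to remain structurally recognizable over such delays, but proteolysis and protein rearrangement begin much sooner, while the brain is still warm. A monoclonal depends on one epitope, and in resin it reaches essentially only the copies exposed at the section surface. Losing or masking some could push many puncta below threshold although the synapses remain. Detection at half the surgical efficiency would yield 1,800 per stack, and at a tenth only 370. Secondary-only controls would look clean in either case, and additional imaging would not correct the bias.

Failure of K28/43 in autopsy material is a risk, not an established result, but its performance in fresh tissue offers little reassurance. The benchmark is therefore a reference for good labelling and cannot yet serve as a forecast.

Purchasing is modest in volume. Assuming 180 ribbons, 150 microlitres each and a 1:100 dilution, the series needs 270 microlitres of stock, or about 0.6 millilitres with repeats. The expensive mistake would be committing two years to the wrong clone.

The bulk order should wait for a pilot on about five autopsy donors spanning the expected postmortem intervals, stained beside surgical tissue with K28/43 and a PSD-95 antibody against another epitope. Buy one lot of whichever preserves pairing with synapsin across those intervals, and provisionally budget 180 stacks, with expected counts taken from that pilot.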